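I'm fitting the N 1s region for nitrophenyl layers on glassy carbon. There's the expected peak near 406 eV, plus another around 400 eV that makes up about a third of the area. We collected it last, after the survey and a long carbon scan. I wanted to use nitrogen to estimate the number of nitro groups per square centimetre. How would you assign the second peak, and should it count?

I'd assign the 400 eV peak to reduced nitrogen and leave it out of the count of intact nitro groups. However, some of it was probably nitro before you measured it. The likely contributions are:

1. Amine and related products of X-ray damage come first, given your long exposure. These count toward the original nitro coverage.
2. Azo linkages formed during diazonium grafting are common and don't count as nitro. If you electrografted, a sufficiently negative sweep in protic solution could also have produced amine or hydroxylamine.
3. Background nitrogen from the carbon or solvent is usually smaller, and you can subtract it using an ungrafted blank.

These overlap too much to separate by fitting. Instead, collect N 1s first on a fresh spot or sample, as a series of short scans saved individually. If 406 eV falls while 400 eV grows, extrapolate the nitro area to zero exposure and use that. Any 400 eV signal remaining at zero was already there.

With your present data, treat the 406 eV area as a lower bound and total nitrogen, about 1.5 times larger, as an upper bound. Converting to groups per square centimetre needs sensitivity factors and an attenuation correction for film thickness. You can cross-check against the nitro reduction charge on a duplicate, assuming six electrons per group for complete reduction, although thick films may undercount.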